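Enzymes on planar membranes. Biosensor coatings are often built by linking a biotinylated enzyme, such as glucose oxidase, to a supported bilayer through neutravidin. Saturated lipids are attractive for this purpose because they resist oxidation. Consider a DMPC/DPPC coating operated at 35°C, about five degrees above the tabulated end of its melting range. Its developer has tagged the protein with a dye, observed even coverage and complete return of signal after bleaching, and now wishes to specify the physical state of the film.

Phase must be determined on the assembled coating. Tabulated transitions omit the linker protein, whose binding can apparently sustain gel at temperatures where the lipid alone has melted. The resulting domains lie below optical resolution, and complete recovery proves only that the liquid between them is continuous.

The most informative test is atomic force microscopy of one specimen in two states. A field roughly 3 µm across is recorded at operating temperature, protein is added at its working density, and imaging is repeated after an hour. New features are more plausibly gel than aggregates if they melt reversibly and are absent from a coated, fully fluid control.

That control also provides the benchmark for mobility. With support, anchor content, loading and temperature matched, D = 0.224w²/t is obtained from bleach radius w and half-time t over a range of compositions. A consistent shortfall of even 10–20% from the fluid plateau suggests obstruction.

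This behaviour is documented for only one lipid pair and linker, so boundaries should be measured for each coating.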